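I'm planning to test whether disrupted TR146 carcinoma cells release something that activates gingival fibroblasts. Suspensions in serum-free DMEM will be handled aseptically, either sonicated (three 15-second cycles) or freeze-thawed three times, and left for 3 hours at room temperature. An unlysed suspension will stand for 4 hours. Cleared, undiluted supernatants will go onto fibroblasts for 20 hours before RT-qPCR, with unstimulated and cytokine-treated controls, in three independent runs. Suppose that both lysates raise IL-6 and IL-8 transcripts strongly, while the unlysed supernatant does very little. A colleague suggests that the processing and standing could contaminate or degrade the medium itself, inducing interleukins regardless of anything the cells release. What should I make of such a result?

Think about what the fibroblasts actually receive. In every supernatant arm, they spend 20 hours in serum-free DMEM that has held TR146 cells at room temperature. Intact cells mostly retain their contents during that wait, whereas ruptured cells spill proteins, nucleotides and nucleic acids at once. Some signals, such as ATP, will decay, but sturdier ones, such as IL-1α, can persist and keep stimulating transcription until harvest.

For standing to explain the result, it would have to make the medium strongly inflammatory within three hours. Yet the unlysed suspension stands for four, with similar opportunities for pH drift and contamination, and does very little. DMEM is also chemically quite stable over that time, and a stray organism introduced during aseptic handling would barely multiply before clearing.

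The unlysed control does not cover disruption itself. Sonication can generate heat and a little peroxide, and a dirty probe could add endotoxin. Freezing can precipitate salts and shift pH temporarily. However, 45 seconds of sonication should produce little oxidant, which the lysate would largely consume, and pH recovers in the incubator. Freeze-thawing involves neither a probe nor cavitation, so you would need two unrelated artefacts, each producing the same strong response. Release of cell contents explains both much more simply.

I would read the result as good evidence that disrupted TR146 cells release material that induces IL-6 and IL-8 transcripts in gingival fibroblasts. Cell-free medium processed both ways would answer your colleague cheaply, and I expect it to be inactive. The result would not yet identify the factor or show that it is specific to carcinoma cells.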